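A proteomics search is meant to name the peptides produced when trypsin cuts up proteins. Customarily it considers only sequences with at most two uncut sites. After a brief, hot digestion, though, long peptides with more can dominate. They are never scored, so the list of identifications gives no hint of them.

Now think of modelling a nucleus from how often stretches of DNA touch. Rare contacts between chromosomes get thrown out as noise. Yet there are so many that together they determine where chromosomes sit, and the model misplaces them. In each field, a sensible limit has erased a whole class of real evidence.

Try this one.

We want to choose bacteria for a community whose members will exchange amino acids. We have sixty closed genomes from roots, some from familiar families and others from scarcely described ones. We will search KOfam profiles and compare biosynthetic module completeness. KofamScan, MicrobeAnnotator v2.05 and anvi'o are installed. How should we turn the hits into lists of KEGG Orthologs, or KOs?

Somewhere we must draw a line, and a line based on well-known examples cuts off unfamiliar ones. Our limit is the bit score threshold, and our long peptides or rare contacts are divergent enzymes. Lose those, and the obscure families look dependent on their neighbours.

Would the most generous tool fix that? Here you simply have to know the software. Some profiles have no threshold, and MicrobeAnnotator accepts any hit to them, even with an e-value above one. It could invent suppliers for our community.

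So find those KOs in the profile metadata and exclude them, or rescore them with anvi'o's stray-KO option. Next, revisit the unfiltered hits for unnamed proteins. Require an e-value no greater than 1e-5 and at least half the threshold score, setting that fraction explicitly. Add a KO only when every qualifying hit for the protein names it.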